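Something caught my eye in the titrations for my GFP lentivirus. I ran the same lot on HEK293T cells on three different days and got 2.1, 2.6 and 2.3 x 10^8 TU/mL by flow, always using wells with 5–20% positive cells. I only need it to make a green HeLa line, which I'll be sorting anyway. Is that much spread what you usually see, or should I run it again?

That spread is normal, and there's no need to run it again. Your values average 2.3 x 10^8 TU/mL with a coefficient of variation of about 11%, which is tight for an assay that can vary twofold between days.

Go ahead with the HeLa cells at an MOI of about 0.3 if you want mostly single integrations. They may transduce somewhat differently from HEK293T, so set up wells at 0.1, 0.3 and 1, then expand and sort whichever is about 10 to 30% green after three days.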